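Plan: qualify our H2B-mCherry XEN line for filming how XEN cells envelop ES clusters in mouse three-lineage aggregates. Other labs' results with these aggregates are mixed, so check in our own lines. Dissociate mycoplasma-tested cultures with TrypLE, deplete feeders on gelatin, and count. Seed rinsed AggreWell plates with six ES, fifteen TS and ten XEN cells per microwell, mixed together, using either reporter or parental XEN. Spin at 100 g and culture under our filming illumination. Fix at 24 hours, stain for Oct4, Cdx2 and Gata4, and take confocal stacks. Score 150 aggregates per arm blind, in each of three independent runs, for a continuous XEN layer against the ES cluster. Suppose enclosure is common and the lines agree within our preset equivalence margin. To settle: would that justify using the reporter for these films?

The XEN cells have to get through dissociation, settling, illumination and staining before they reach your score, so I looked for places where a reporter defect could be hidden. Gelatin panning could remove the most adhesive XEN cells along with the feeders, and TrypLE could temporarily strip adhesion proteins. However, you count after depletion, and the films will use cells prepared the same way. Microwells will receive varying numbers of each lineage, but that affects both arms, and common enclosure shows that the lines are not agreeing merely because both fail.

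A more serious possibility is that XEN cells end up outside simply because of how they were loaded. That would matter if you added them to preformed clusters. Here all three lineages are mixed and spun down together, so a continuous layer against a coherent ES cluster is unlikely without real rearrangement. Confocal stacks with lineage markers can distinguish that layer from scattered cells or a separate XEN clump.

The label itself could cause harm through tagged histone or light absorbed by mCherry. Culturing under your filming illumination exposes both effects, with parental cells as the comparison. Scoring by Gata4 also means that dim cells stay in the count and both lines are judged by the same marker. Widespread reporter silencing would make tracking difficult, but it would be obvious in the first film and would not create false enclosure.

Finally, a slightly slower reporter could catch up by 24 hours, so a fixed endpoint cannot prove identical speeds or paths. That limits claims about exact parental timing, but nothing here suggests a different route to enclosure. Mixed results elsewhere also carry little weight once your own lines have performed in three independent runs.

I would go ahead as planned. Given the result you describe, I am fairly confident that the risk of the reporter materially distorting envelopment is low enough to justify using it for these films, over the first 24 hours under that illumination.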